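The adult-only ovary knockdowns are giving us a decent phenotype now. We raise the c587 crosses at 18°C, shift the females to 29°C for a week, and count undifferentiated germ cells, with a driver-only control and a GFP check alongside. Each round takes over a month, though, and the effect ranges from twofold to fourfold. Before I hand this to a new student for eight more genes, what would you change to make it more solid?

I'd add tub-Gal80ts, if it isn't already in the stock. Gal4 still works at 18°C, and c587 is active in the developing ovary, so variable early knockdown could explain some of your range and would undermine the adult-only claim. Build a stable c587; tub-Gal80ts stock and retest your current gene before handing over.

- Keep unshifted siblings at 18°C, and dissect and stain a few on the day of the shift to show that morphology and target levels start out normal.
- Replace driver-only with a control hairpin, such as mCherry or luciferase, in the same landing site. Include your current gene as a positive control each round.
- Shift females at one to three days old, with males and fresh yeast paste every two days, since age and diet affect counts. Compare 7 and 14 days once, as Gal80ts slows the onset.
- Count spectrosome-containing cells blind, using anti-Hts and anti-Vasa, in about 50 germaria from at least ten females. Treat three independent crosses as your replicates, and report raw counts, because small shifts in the control swing the fold change.
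- Use two hairpins per gene and confirm knockdown of hits by antibody or HCR, since GFP can underestimate its reach. Score cap cells against controls too, as c587 can deplete them even with 18°C rearing. The likely cause is activity too weak for visible GFP, which Gal80ts won't block after the shift. If they're depleted, use another driver or cell-specific rescue, checked by staining, before attributing the phenotype to escort cells alone.

To save time, first screen all eight genes without Gal80ts at 25°C, which takes under three weeks. Take hits and lethal crosses into the adult-only scheme, starting crosses weekly so the rounds overlap.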